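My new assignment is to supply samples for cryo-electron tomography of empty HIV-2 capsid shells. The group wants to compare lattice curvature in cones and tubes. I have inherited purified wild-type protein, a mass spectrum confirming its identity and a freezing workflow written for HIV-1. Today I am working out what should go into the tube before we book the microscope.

Whatever the microscope, I need the right anion to get a lattice. Copying the HIV-1 salt would probably mean freezing unassembled protein, since even 3 M NaCl plus inositol hexakisphosphate fails for HIV-2. I'll keep that cofactor at 1 mM and use 1 M potassium glutamate with 200 µM protein, expecting haze within minutes. I'll also move from pH 6 to 7.0, or I'd be collecting mostly spheres instead of cones and tubes. Not every lab finds this, so I'll screen glutamate against chloride by negative stain before freezing anything.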